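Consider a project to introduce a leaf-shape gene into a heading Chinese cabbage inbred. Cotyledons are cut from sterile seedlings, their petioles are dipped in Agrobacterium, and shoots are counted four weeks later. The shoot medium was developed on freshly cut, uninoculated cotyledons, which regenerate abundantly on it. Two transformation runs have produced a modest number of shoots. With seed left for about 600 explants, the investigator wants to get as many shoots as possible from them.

Begin with the donor seedlings. Germinate the sterilised seed on medium containing 50 µM tenoxicam, which dampens plant immunity, and leave it out of every subsequent medium. Expect roughly a third more shoots after infection. Although it seems logical to supply the drug with the bacteria, adding it during co-cultivation or shoot induction brings no benefit. Defences may have to be lowered in advance, but that explanation is unproven.

Next, revisit the shoot medium. Infection commonly removes about half of the shoot yield and raises the optimal concentration of the auxin NAA, so a recipe developed on clean cotyledons may supply too little. Keep cytokinin fixed, plate inoculated explants on the current NAA level and several higher ones, and choose the level giving the most shoots per explant at 25–30 days.

The evidence for tenoxicam is narrow and concerns total shoots, which need not be independent transformants. Confirm the gain against seedlings raised with solvent alone, ideally using three replicates of 50 explants, and include uninfected explants to show what infection costs.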